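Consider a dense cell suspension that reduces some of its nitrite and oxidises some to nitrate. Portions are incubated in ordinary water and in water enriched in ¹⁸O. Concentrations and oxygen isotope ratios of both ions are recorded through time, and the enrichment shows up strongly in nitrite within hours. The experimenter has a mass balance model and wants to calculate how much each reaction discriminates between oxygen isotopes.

Exchange changes nitrite δ¹⁸O at the rate k(δwater + εeq − δnitrite), with rate constant k and equilibrium offset εeq. Missing a portion Δk leaves an error of Δk(δwater + εeq − δnitrite), which grows with labelling. Fitted isotope effects can shift to compensate.

New nitrate obeys δnitrate ≈ ⅔δnitrite + ⅓δwater − E, so the combined effect E can inherit the error too.

True effects are independent of δwater, which supplies a test that pooling would erase. Run about four graded waters in triplicate, fit bottles individually, and plot all estimates, including E, against δwater. Pool only without trends, and report persistent drift as model uncertainty.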